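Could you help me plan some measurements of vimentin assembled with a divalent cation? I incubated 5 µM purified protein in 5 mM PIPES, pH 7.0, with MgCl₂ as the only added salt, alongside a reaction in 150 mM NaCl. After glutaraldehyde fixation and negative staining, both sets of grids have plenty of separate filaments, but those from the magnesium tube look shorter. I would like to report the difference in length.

Go ahead and measure them by electron microscopy. Grids can mislead when vimentin is assembled with zinc, which produces large bundles that are visible on an unwashed slide but leave only scarce, irregular material in negative stain. Your cation is magnesium, which gives short filaments that are readily seen on grids, just as you describe.

1. Prepare several independent reactions for each salt, matching protein concentration, temperature, assembly time and fixation. Timing matters especially, because filaments lengthen as assembly proceeds.
2. Choose fields by a fixed pattern across several grid squares, at a calibrated magnification low enough to include whole filaments. Stitch neighbouring images if necessary.
3. Hide the sample names and trace each filament along its contour.
4. Record how many filaments leave the image or cannot be followed through crossings. Dropping them silently would favour short ones, particularly in NaCl.
5. Plot the length distributions and compare the medians, treating each independent reaction as one replicate.

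Report the salt concentrations and assembly time with the lengths, and show representative micrographs at the same scale.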